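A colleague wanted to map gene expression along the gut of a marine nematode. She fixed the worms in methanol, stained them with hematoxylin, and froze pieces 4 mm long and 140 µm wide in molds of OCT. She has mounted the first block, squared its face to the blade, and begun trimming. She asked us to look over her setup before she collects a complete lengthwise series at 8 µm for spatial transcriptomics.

She should stop trimming, because squaring the block does not level the worm inside it. Full-length sections number about (diameter − length × tan(tilt))/thickness. Her possible 17 become about eight at 1° and none at 2°.

She should instead place the worm on a surface that the blade has already cut. To do so, she freezes plain OCT on a chuck, sections it flat, locks the head angle, and marks the chuck's rotation. Keeping the piece cold, she frees it from its old OCT, since any lump underneath would tip it again. She lays it with its whole length touching the bed, adds a little chilled OCT, and freezes it at once without melting the bed. With the head retracted, she reseats the chuck at its mark, lets the temperature settle, and collects from the first trace of tissue. Both ends should emerge within a few sections of each other.

Evidence that this handling spares RNA is limited, so she should first compare RNA integrity in spare fixed pieces with and without re-embedding.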